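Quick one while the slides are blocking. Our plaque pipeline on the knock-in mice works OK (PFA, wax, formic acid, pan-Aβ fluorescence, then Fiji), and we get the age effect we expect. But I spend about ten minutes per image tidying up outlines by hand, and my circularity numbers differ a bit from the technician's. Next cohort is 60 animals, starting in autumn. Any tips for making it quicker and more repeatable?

I would replace the hand tidying with one batch macro and a quick visual check. The editing probably explains the circularity difference too, because circularity depends on perimeter squared and small changes in an outline shift it noticeably.

1. Pick 15 to 20 existing images covering different ages, staining runs and quality. Develop the method on half and keep the rest for testing.
2. Fix the acquisition settings, including objective, pixel size and exposure, and avoid saturating plaque cores.
3. Use the macro recorder to build the pipeline. Start with background subtraction using a radius larger than your biggest plaque, a Gaussian blur of 1 to 2 pixels, and one threshold rule. Follow with Analyze Particles and a minimum size of around 20 µm², adjusted on your development images. Be cautious with watershed, which tends to split irregular plaques.
4. If the outlines still need work, train a pixel classifier in Labkit or ilastik, including examples of whatever you usually erase. QuPath is more convenient for whole-slide scans.
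5. Limit manual work to drawing the anatomical region and excluding folds or tears, blind to group. Have the macro save an outline overlay for each image, so that checking takes seconds, and agree on rejection rules beforehand.
6. Run the test images on both your computer and the technician's. With the same regions, the numbers should be identical. If they differ, compare Fiji versions, calibration and binary options.
7. Confirm that the age effect survives on your old cohort, then freeze the macro and settings before autumn.

Keep area fraction as the main outcome, with count and size alongside it. If shape matters, add solidity, which is less sensitive to ragged edges, and report shape only for larger plaques.

Check the fixative before autumn too. PFA followed by formic acid can make knock-in plaques look diffuse, which may add to your tidying and affect circularity. Bouin's or Davidson's fluid gives more solid plaques, though the benefit in your line needs testing. In a few mice, fix one hemisphere in either fluid for a day and the other in PFA, then stain and image them together. If outlines are cleaner, switch the whole cohort, retune the macro first and avoid pooling with PFA data. Both fluids damage nucleic acids, and the picric acid in Bouin's is explosive when dry.

For the 60 animals, balance groups across staining runs and include a section from the same reference block in each. Reserve enough of one antibody lot now to cover the whole cohort.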